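A pollen analyst might reasonably trust a viability score that repeats from slide to slide. However, some genotypes carry small stained blobs, probably extruded cytoplasm, which software adds to the viable grains. The excess recurs on every slide and looks like a real varietal advantage.

A pathologist may similarly trust the thick wall around a giant Leucocytozoon parasite in bird tissue. That wall can instead belong to a blood vessel filled with many small parasites. In each case, appearance has been allowed to decide identity, and repeated looking repeats the mistake.

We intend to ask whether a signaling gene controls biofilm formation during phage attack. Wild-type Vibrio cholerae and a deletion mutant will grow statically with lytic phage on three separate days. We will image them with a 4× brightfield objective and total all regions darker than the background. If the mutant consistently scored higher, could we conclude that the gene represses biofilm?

The total pools objects whose makeup is untested. A second source of such objects inflates it, and if that source favours one group, it manufactures a reproducible difference. Like blobs among grains or vessels among capsules, matrix-independent aggregates can lie among true colonies. They form after lysis in matrix-deficient strains, possibly because released polymers push cells together, and are absent from wild type. The gene could therefore promote biofilm while appearing to repress it.

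No conclusion follows until these aggregates are excluded. Repeat the experiment alongside a strain unable to synthesise matrix, with and without phage. Unlike pollen blobs, the unwanted objects tend to be the large ones, so removing specks will not help. Derive an area ceiling that discards the null strain's aggregates and preserves mature wild-type colonies, and apply it uniformly. Report the discarded aggregates separately, then verify the new ranking with a matrix gene reporter before assigning the gene a role.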